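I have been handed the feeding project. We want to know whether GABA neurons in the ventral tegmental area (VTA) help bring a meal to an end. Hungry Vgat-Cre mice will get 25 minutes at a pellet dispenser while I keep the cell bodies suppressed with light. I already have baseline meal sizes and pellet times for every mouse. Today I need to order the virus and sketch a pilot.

The usual pick would be archaerhodopsin for its large currents, but currents measured in other preparations don't tell me what lasts through a meal. In these neurons, eArch3.0 inhibition can wane within a minute. It could be weakest just when the mice stop eating, and I would wrongly conclude that the cells don't matter.

I'll order Cre-dependent AAV5-eNpHR3.0, since this halorhodopsin can stay effective for half an hour. I'll inject 0.5 µL per side, wait at least four weeks, and start with continuous 561 nm light at about 10 mW. Fluorophore-only controls will get identical light.

The evidence is thin and labs report mixed results, so I need my own optrode recordings over all 25 minutes. I'll calculate 100 × light-on firing / light-off firing, matching hunger and feeding state, in bins of seconds for the first minute and of minutes afterward. I want every bin below 100% by Bonferroni-corrected one-sample tests, with the end about as suppressed as the start. If firing creeps back, I can't trust an unchanged meal size.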